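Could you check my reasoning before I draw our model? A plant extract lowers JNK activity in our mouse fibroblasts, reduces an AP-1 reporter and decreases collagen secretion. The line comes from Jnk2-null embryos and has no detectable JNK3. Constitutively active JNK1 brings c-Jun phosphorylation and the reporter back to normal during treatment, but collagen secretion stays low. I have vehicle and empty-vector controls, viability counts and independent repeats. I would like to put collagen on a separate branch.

An active kinase construct restores only the outputs that its own isoform can drive. That matters when a treatment inhibits several relatives, because an unrescued output may belong to one that is still switched off. In such cells, you would knock down each isoform and test their shared upstream regulator before drawing another branch.

Your fibroblasts lack JNK2 and do not express JNK3. JNK1 is the only family member available for the extract to inhibit, and you have restored it. Your reading is therefore reasonable, and you can finish with the ordinary checks.

1. Confirm that the construct reaches most of the cells. Secreted collagen comes from the whole culture, whereas a cotransfected reporter reflects only the cells that took up DNA.
2. Check that c-Jun phosphorylation stays near its untreated level throughout the collection period. A brief recovery might restore the reporter without restoring a slower output.
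3. Normalize collagen to viable cell number, so that cell loss is not mistaken for reduced secretion.
4. Compare extract with vehicle within the empty-vector group and within the active JNK1 group. Use your independent repeats to estimate each drop and its uncertainty. Similar drops support your model, while a clearly smaller drop with JNK1 suggests a partial contribution.
5. If these checks hold, draw one branch from the extract through JNK1 to AP-1, and another from the extract to collagen. Mark the second mediator as unknown.

In the text, say that the extract reduces collagen secretion despite restored JNK activity, which favors a separate pathway in this line. Keep the claim to these cells, since wild-type fibroblasts also express JNK2. Your next experiment can go straight to the collagen branch, for example by measuring collagen mRNA and intracellular procollagen to distinguish reduced production from impaired export.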